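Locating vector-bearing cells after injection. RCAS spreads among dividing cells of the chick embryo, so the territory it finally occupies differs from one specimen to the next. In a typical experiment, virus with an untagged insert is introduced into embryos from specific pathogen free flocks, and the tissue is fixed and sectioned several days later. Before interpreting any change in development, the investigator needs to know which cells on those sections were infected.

The appropriate marker is the vector's envelope protein, gp85. The customary markers, Gag p19 and p27, can overestimate infection because many embryos produce both from inherited proviruses. Certification does not exclude this. Endogenous staining ranges from broad domains to tiny clone-like columns, and one embryo may show it while its flockmates do not. A few negative controls therefore cannot establish the origin of a patch. Genomic PCR is no guide either, as nearly all embryos carry the p27 region.

First establish the vector's subgroup. Those of A–D can be distinguished from the endogenous loci, which are E, but subgroup E vectors cannot. Incubate paraformaldehyde-fixed cryosections overnight at 4°C in matching subgroup-specific chicken antiserum, starting at 1:5000 for anti-A, and detect with fluorescent anti-chicken IgY. Where no antiserum is available, hybridize to the subgroup-specific regions of gp85.

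The anti-A reagent has little formal validation. Titrate it on infected and uninjected tissue, run a secondary-only control, and confirm that uninjected Gag-positive tissue stays negative. Envelope signal then marks infection, although expression of the insert requires its own assay.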